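An assay that needs more to happen than you care about will hide some of your successes, and I'd like you to know two examples. Stimulating an engineered Gs-coupled receptor in a mouse's hunger neurons makes it eat for days, yet the customary activation stain, c-fos, can stay flat. Nobody knows why, but trusting the stain would condemn a functioning receptor.

Likewise, selecting T cell receptors by proliferation against a tumour loses some that enable killing. Multiplying may take more encouragement than tumour cells give. The biology differs, but both tests insist on a dispensable response.

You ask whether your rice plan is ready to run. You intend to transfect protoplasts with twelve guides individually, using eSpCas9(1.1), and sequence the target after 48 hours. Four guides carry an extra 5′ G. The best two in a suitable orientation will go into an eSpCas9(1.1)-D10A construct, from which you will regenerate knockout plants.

Your dispensable response is the second strand's cleavage. The nuclease uses RuvC for that, while your final enzyme only nicks, using HNH. Nuclease indels could thus be your c-fos or proliferation, and you might spend months regenerating plants with an inferior pair.

In human cells, weak nuclease guides, even lengthened or shortened ones, can perform well in matching nickase pairs. RuvC may explain this, or a strong partner may compensate. I can only suspect the same in rice, so please change your first experiment to find out.

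Put the nickase into protoplasts with every opposite-strand, PAM-out pair up to about 100 bp apart, in three independent replicates, and sequence across both nicks. Keep the four extended guides, since even a mismatched G needs testing in pairs. Then build your construct from the pair that wins reproducibly.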